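Things that coincide on one measured scale are recorded as one thing, usually the thing we were looking for.

Protein purifiers see this with antibody fragments from bovine plasma. A light-chain species of about the same size leaves the size-exclusion column with the product, and the combined peak is credited to product until a gel resolves them.

Phage workers see it when two phages have similar shapes and densities. Microscopy and gradients show one population, and for unknown reasons even plaque picking may not part them. Both problems come to light through a different kind of measurement, which for phages is sequencing.

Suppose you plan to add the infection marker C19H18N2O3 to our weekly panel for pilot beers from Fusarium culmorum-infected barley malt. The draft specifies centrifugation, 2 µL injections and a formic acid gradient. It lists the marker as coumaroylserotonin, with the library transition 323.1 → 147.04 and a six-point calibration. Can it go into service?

The entry treats a formula as unique, although isomers share it just as those proteins share an elution volume and those phages a shape. Here, though, the expected compound may be absent altogether, so further purification is no remedy. The calibration could pass every week while the marker goes undetected.

In this beer, the feature is not coumaroylserotonin, even though it accompanies elevated serotonin and has a similar spectrum. It produces cinnamoyl at 131.050 in place of 147.044, which locates the extra oxygen on the amine half. Revise the draft before use.

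1. Optimise 323.1 → 131.05 on infected-beer extract, testing 103.05 and 77.04 as qualifiers.
2. Retain 147.04 during development, and confirm that spiked coumaroylserotonin elutes separately.
3. Verify coelution with the untargeted feature and elevation over control beer.
4. Report relative responses for a putative oxygenated cinnamoyl-serotonin derivative, repeating the acyl-ion check for each new matrix.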